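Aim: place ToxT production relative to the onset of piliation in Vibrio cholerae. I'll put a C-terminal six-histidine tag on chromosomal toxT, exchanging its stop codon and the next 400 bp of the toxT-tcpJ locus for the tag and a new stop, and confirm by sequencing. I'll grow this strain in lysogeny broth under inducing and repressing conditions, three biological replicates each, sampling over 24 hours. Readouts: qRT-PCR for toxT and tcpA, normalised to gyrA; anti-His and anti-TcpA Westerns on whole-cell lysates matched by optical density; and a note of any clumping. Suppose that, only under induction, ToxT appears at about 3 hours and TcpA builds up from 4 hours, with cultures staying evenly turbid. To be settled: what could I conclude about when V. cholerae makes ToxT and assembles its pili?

Let's draw the locus to scale first. Immediately downstream of toxT sits tcpJ, roughly 750 bp long, encoding the peptidase that removes TcpA's leader before assembly. The gap between the genes is short compared with our 400 bp deletion, so we would remove the start of tcpJ and a substantial part of its coding sequence. We should expect a TcpJ-null strain, even though sequencing confirms exactly the edit we intended.

Now we set production beside processing. ToxT can still activate tcpA, so transcript and protein accumulate, but cleavage falls to little or nothing. Our whole-cell Western detects both the precursor, roughly 23 kDa, and mature pilin, roughly 20.5 kDa. Without the parent in the next lane, we could easily mistake one for the other. Even turbidity throughout 24 hours fits a failure to assemble pili, although some strains clump poorly anyway. We cannot treat the four-hour band as the onset of piliation.

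Could the tag also distort the timing? Six histidines near ToxT's DNA-binding domain might reduce its activity, but induction-dependent TcpA accumulation shows that it works at least in part. Transcription and translation take minutes, so our one-hour gap could reflect ToxT building up, sampling intervals or different antibody sensitivities. That limits precision, but is a much smaller problem than losing TcpJ.

We could conclude that, in this tagged strain under induction, ToxT becomes detectable at about three hours and TcpA, probably unprocessed, from four. We could conclude nothing about when normal V. cholerae assembles pili, because our strain probably never does. We should redesign the tag insertion to leave tcpJ and its upstream sequence intact, then compare it with the untagged parent for TcpA timing, band size and clumping, and time surface pili directly by immunofluorescence or electron microscopy.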